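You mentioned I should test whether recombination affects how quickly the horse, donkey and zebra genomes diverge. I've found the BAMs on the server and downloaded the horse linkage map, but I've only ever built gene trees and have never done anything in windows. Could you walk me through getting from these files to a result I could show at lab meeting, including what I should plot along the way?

You are aiming for one table with a row per 1 Mb window, holding divergence and recombination rate. Get it working on one chromosome, then run all the autosomes. First check the BAM headers with samtools view -H. All samples must use the same horse assembly as the map, so lift the markers over if, for example, they are on EquCab2 and the reads on EquCab3.

Call the samples together with bcftools mpileup and call -m, leaving out -v because you need invariant sites as the denominator. Require mapping quality 30 and base quality 20, mask repeats, and set genotypes to missing below half or above twice each sample's median depth. Make windows with bedtools makewindows and run pixy to get dXY, the differences per site, for each species pair. Plot dXY and callable sites along the chromosomes, dropping windows under about 30% callable. Expect very roughly 1% between horse and the others, and less between donkey and zebra. Spikes with high depth usually mean collapsed duplications.

Next, plot the map's cM against Mb for each chromosome. Remove markers that break the rising curve, interpolate genetic position at window edges with approx in R, and subtract to get cM/Mb, which should average around 1. If markers are sparse, use 5 Mb windows throughout.

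Join the tables by chromosome and start position. Your main figure is dXY against recombination, with one panel per pair and means for five recombination bins overlaid. Report Spearman's correlation with an interval from resampling chromosomes, since neighbouring windows are not independent, then check it survives a regression including GC content and gene density.

If dXY rises toward chromosome ends, repeat this on each chromosome's middle half and show both results, because the sign can reverse. GC-biased gene conversion can speed substitution at highly recombining ends, hiding a negative interior trend that may reflect more efficient purifying selection where recombination is higher. This may not hold in equids, so check each chromosome and vary the cutoff to see whether the sign is stable.

At lab meeting, show a chromosome track, a map curve and the main figure. A positive trend could reflect mutation, gene conversion or linked selection in the ancestor, so it does not yet prove faster substitution. Equid chromosomes are also heavily rearranged, making horse rates only a proxy for the other two.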